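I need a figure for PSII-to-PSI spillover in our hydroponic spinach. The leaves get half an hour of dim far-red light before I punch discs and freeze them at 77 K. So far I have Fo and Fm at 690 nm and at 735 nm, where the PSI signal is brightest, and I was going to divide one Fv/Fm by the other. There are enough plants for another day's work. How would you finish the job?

Spend that day measuring R = Fv/Fm on fresh replicate discs at 690 nm and 730–780 nm in 10 nm steps, plus an Fm spectrum. Your quotient counts PSII's own light as spillover. That light trails on beyond the PSI band, so contamination bottoms out around 750 nm and climbs afterwards.

Move your PSI channel to the lowest R. Some PSII remains even there, so obtain its share, γ = (a + bλ)/Fm(λ), by fitting R(λ) = RI + γ(R690 − RI) across 730–780 nm for a, b and RI. Spillover's fraction of PSI fluorescence is then (R/R690 − γ)/(1 − γ).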